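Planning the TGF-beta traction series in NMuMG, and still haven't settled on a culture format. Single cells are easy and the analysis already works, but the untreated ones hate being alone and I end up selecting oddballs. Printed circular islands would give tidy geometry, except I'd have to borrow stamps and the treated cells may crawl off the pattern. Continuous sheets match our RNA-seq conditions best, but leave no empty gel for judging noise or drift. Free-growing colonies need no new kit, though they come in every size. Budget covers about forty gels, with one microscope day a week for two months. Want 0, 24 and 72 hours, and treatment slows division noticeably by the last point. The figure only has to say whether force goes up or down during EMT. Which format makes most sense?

I'd use continuous sheets, since they match your RNA-seq and avoid selecting oddballs. Remove drift by subtracting mean displacement, and estimate noise from repeat images after clearing the cells.

Density is the main confounder. Untreated traction can fall as a sheet closes, enough to reverse a treatment's apparent effect. NMuMG may not do this, so check both about 80% coverage and fully closed sheets.

Plate everything together, add TGF-beta 72 or 24 hours before a shared imaging day, and seed the 72 hour group more heavily, recording coverage and counting nuclei. Four gels go on a seeding pilot, leaving 36 for three time points, two coverages, two gels each, over three independent weeks. Compare RMS traction over cell-covered area from about five fields per gel, with week as the replicate. Plot absolute values and report the direction at each coverage.

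If sheet displacements barely clear the noise in the pilot, switch to free colonies within a set size range. Stamps are only worth borrowing if spatial patterns become the question.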